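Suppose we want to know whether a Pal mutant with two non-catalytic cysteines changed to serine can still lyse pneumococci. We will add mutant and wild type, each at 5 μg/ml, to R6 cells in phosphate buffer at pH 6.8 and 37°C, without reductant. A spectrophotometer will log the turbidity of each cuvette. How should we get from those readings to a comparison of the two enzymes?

Turbidity falls through both enzymatic lysis and background decay, so isolating lysis requires enzyme-free cells throughout. Under these conditions, such mutants do little for an hour or more and then lyse cells rapidly, with at least one killing about as well as wild type by three hours. The curve thus has two features, a wait and a drop. An early slope samples only the wait and suggests inactivity, whereas a late endpoint erases it. It follows that we should record for three hours, fit a Boltzmann sigmoid to the control-corrected curve, and report lag and maximal rate separately.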